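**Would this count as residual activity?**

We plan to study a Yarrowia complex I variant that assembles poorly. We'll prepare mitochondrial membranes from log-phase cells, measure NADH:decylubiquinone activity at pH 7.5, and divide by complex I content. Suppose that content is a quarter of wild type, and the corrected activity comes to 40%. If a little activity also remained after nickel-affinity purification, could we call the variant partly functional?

**Best answer**

Not yet. You are converting everything consumed into the work of one component. Whenever something else contributes to such a total, the named component gets too much credit, especially if its real share is small.

Materials chemists meet this when they weigh a nanotube coating by burning it off. Coated tubes probably burn too, although bare ones withstand the heat, so even a blank leaves the coating overestimated.

Your extra contributor is NDH2, Yarrowia's alternative NADH dehydrogenase. Its activity needn't fall when complex I content does, and your correction multiplies it by four. A completely dead variant could thus appear partly functional.

Purification won't settle this, because variable amounts of NDH2 can persist through nickel affinity and even size exclusion, giving inactive mutants a piericidin-resistant rate. Use 200 µM deamino-NADH for both membranes and purified enzyme, since complex I oxidizes it and NDH2 essentially doesn't. Compare the uncorrected rates with those of wild type plus 1 µM piericidin A. Normalize only if the variant clearly exceeds that background. Otherwise, report activity as undetectable and give the content separately.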